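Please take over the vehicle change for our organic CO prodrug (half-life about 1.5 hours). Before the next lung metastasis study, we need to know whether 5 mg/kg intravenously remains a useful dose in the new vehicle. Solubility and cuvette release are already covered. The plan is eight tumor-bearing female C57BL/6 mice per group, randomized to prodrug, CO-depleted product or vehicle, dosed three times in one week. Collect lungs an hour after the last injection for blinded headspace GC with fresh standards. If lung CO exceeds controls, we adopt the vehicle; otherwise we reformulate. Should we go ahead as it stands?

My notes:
The decision is whether 5 mg/kg is still useful, so I need to work out what each possible result would tell us. Solubility and cuvette release show that the chemistry works, but a vehicle can also change protein binding, clearance and where the prodrug sits when it releases CO.

Is an hour too late? With a half-life of 1.5 hours, roughly 63 percent remains unreleased, ignoring clearance, so CO should still be forming. Mice exhale it quickly, and the earlier doses will contribute essentially nothing, but the sampling time is reasonable. What about endogenous CO from tumors or heme oxygenase induction? The vehicle and depleted-product groups, all tumor-bearing, cover that. Trapped blood will contribute to the lung signal too, which is tolerable for comparing exposure when every lung is collected identically.

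The pass criterion bothers me more. Both controls lack releasable CO, so beating them shows only that some was delivered. The new vehicle could give a third of our former exposure and still pass, and we'd then run an entire metastasis study underdosed.

Failure would be just as hard to read. Assuming a molecular weight near 500, a 20 g mouse receives about 0.2 micromoles, against more than ten micromoles of hemoglobin binding sites. With gradual release and continuous exhalation, the rise over background could be small even at an effective dose. We might discard a perfectly good vehicle. Our link to usefulness is 5 mg/kg in the old vehicle, and nothing in this design measures that. Historical values would be a weak substitute for such a small signal.

I'll go ahead only with a fourth group of eight, given prodrug in the old vehicle and randomized into the same blinded run. We'll adopt if the new vehicle's rise over background matches the old within a margin agreed beforehand, and treat no rise in either as inconclusive. The vehicle may well be fine, but I'm confident the three-group version couldn't establish that.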